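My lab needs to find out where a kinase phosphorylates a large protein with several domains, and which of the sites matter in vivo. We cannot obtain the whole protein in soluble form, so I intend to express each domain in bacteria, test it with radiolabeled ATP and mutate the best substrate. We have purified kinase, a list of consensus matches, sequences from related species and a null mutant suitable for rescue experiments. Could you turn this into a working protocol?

The most important change is to test sites in folded domains at more than one fragment length. A bacterial fragment can give no signal, possibly through misfolding, although a shorter piece of it is an excellent substrate. Choosing the best whole domain favors flexible regions and may discard the important site. How often this occurs is unclear, so build the comparison into your first cloning round.

1. Mark all predicted sites and their conservation, including those inside folded domains, before setting boundaries.
2. Design fragments of around 200 residues around the clusters. Intact domains are optional.
3. For every cluster in or next to a folded domain, also make a nested piece, starting at about 120 residues. Cut into the domain if needed, ideally in loops, and retain residues on both sides of each site.
4. Record solubility. A clean gel band does not demonstrate folding.
5. Run the assays with any activator your kinase requires, plus kinase-dead, tag-only and no-substrate controls.
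6. Subtract background and divide by moles of substrate. Advance a region whenever any fragment covering it labels reproducibly in a kinase-dependent way.
7. Shorten or shift negative fragments that contain predicted sites, even if a different kinase labels them. Drop the region, provisionally, only when short, soluble versions also fail.
8. Take conserved sites from every positive region into mutagenesis. Intense labeling in one region is no reason to demote another, because labeling efficiency does not measure biological importance.
9. Confirm each site by alanine substitution or mass spectrometry. Seek it in native protein too, since truncation can expose buried residues.
10. Compare alanine, glutamate and wild-type versions for rescue of your null. If both mutants fail, the protein may need phosphorylation cycling, or the substitutions may have damaged its structure.

Short pieces can mislead if your kinase relies on a distant docking site. They also become less necessary if you eventually obtain folded, active full-length protein.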